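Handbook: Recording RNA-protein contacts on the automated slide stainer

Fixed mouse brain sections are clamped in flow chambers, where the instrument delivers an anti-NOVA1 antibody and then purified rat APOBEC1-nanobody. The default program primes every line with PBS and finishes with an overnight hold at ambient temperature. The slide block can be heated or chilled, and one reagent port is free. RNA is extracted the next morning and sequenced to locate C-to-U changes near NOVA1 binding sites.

The overnight hold leaves the sections in PBS at ambient temperature, and either condition can keep this enzyme switched off. Reprogram the run as follows.

1. Chill the block to near 0 °C, then bind the fusion at around 1 µg/mL and wash in PBS. Cold and salt prevent editing while unbound enzyme is present.
2. Load the free port with 20 mM Tris pH 7.5, 20 mM NaCl, 5 mM DTT and RNase inhibitor. Purge the shared tubing, because a chamber left one-third full of PBS holds about 60 mM NaCl, close to the 75 mM at which editing can become undetectable.
3. Rinse twice with this buffer while still cold, so that salt is gone before warming.
4. Hold overnight at 37 °C to release the inhibition. Seal the chambers, since evaporation concentrates salt.
5. Keep clusters common to three replicates, subtract buffer-only clusters and compare motif enrichment with no-primary slides, because background stays high.

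Not every lab sees the same sensitivity. Check your lot on a test RNA across 20–150 mM NaCl before committing tissue.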